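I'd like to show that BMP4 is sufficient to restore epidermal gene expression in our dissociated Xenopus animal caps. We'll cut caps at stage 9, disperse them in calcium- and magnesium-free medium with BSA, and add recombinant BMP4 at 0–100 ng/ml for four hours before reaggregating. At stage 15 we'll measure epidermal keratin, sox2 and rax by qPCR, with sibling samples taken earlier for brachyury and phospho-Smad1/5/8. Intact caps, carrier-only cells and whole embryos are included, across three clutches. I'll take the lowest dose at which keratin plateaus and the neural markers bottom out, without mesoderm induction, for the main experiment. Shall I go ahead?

Dispersed cells differ from intact caps in more than their exposure to BMP. They lose contacts, spend hours without calcium and magnesium, and have other secreted signals diluted too. That would matter if your claim rested on comparing them with intact caps alone. It rests instead on BMP4 versus carrier in cells that have all been dispersed and reaggregated alike, so those effects are shared, and the intact caps simply show how complete the restoration is.

BMP4 could also change the outcome indirectly by inducing mesoderm at higher doses, with that tissue then signaling to its neighbors. Your earlier brachyury samples address this when the marker is informative, and your selection rule excludes those doses. Contaminating marginal zone cells would likewise show up as brachyury in the controls. Protein that was inactive or lost to the plastic could give a false negative, but BSA limits adsorption and phospho-Smad1/5/8 tells you whether the cells received the signal.

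Might the neural markers fall just because treated cells are unhealthy or delayed? General damage would not readily explain keratin rising toward intact-cap levels while sox2 and rax fall, and neither would a simple delay. Selective survival is a strained explanation for a graded, reciprocal response after a short exposure in cells that carry their own yolk. If four hours of dispersal were too short to neuralize the cells, the carrier samples would retain keratin, so that failure would be visible within this experiment. Whole embryos give you staging, and three clutches will show whether the useful dose varies between batches.

Sufficiency here means that adding BMP4 restores epidermal gene expression in this preparation. You don't need to show that it acts without any other cellular factor, or that it is the ligand the embryo normally requires, so an inhibitor or knockdown arm would answer a different question. Choosing the dose now and using it in a separate main experiment also gives you an independent confirmation.

Go ahead as planned, and take the lowest dose that meets your criteria.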